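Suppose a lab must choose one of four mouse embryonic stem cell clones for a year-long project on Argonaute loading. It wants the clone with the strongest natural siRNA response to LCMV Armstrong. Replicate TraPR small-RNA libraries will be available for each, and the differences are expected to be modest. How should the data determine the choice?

The ranking inherits whatever enters the count. LCMV produces terminal reads carrying a non-templated 5′ G. In mouse spleen, that G plus 19 templated bases gives a 20-nt peak. In stem-cell TraPR libraries, abundant terminal reads measure 21 nt and so qualify as siRNAs by size.

Let A be all viral 21–23-nt reads and F the terminal, extra-G subset, both per million 18–32-nt reads. The remainder is B = A − F. Between clones, ΔA = ΔB + ΔF, so a clone can lead on F alone.

To obtain F, map with soft-clipping to a host and viral reference with intact termini, including up to three clipped bases in length. Flag reads starting at a terminus with the extra G, or trailing C in reverse-strand records, checking whether the reference contains it. Rank the clones by A and by B in each replicate.

F might represent degradation, real siRNAs or both, so B is not demonstrably the better measure. If one clone leads both rankings, choose it. If the leaders differ, report both counts and retain both candidates.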